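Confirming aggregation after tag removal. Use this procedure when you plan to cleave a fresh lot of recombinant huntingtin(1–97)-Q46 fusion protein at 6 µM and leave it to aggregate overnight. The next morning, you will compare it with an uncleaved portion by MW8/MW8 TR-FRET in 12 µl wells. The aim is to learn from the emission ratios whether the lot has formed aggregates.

1. Dilute both portions sixfold to try 500 nM final, in monomer equivalents. The assay needs more than roughly 40 nM, so a customary 10 nM sample reads as blank despite containing aggregates.
2. Combine 6 µl with 6 µl containing 2 ng MW8-terbium and 20 ng MW8-d2, because antibody amounts must scale with well volume.
3. Read beside buffer blanks after one hour at room temperature, since these define the background.
4. Accept the lot if only the cleaved portion exceeds the blank mean plus three standard deviations.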